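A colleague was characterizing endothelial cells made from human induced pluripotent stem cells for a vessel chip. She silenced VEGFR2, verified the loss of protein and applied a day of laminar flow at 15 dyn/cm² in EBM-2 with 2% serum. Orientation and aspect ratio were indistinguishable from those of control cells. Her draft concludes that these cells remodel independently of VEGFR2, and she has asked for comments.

Repeat the experiment with M199 alongside EBM-2, keeping cell batch, shear and 2% serum identical, and test whether medium changes the knockdown's effect. HUVECs would also look independent of VEGFR2 under her conditions, despite shear phosphorylating it, yet they need it to orient and lengthen in M199, whether or not supplements are present. Her result may therefore reflect the medium. Tie-2 knockdown disrupts HUVECs in either base and is a sensible control. None of this is established for stem-cell-derived endothelium, so meanwhile she should restrict her conclusion to the medium tested.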